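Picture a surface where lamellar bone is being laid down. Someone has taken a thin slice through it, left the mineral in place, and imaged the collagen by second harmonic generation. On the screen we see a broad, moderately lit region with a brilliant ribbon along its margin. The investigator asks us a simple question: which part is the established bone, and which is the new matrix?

A bone microscopist notices at once that the mineral is still there. Mineral may dampen this signal, whereas collagen molecules can shine as soon as they are ordered, before many fibrils exist. So expect that brilliant ribbon to be deep, unmineralized osteoid, and the duller region to be mature bone, packed with fibrils. The evidence is modest and the explanation unsettled, so check. Take the very same slice, map its mineral, and line up the two pictures by their osteocyte lacunae. The ribbon should fall just outside the mineral.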